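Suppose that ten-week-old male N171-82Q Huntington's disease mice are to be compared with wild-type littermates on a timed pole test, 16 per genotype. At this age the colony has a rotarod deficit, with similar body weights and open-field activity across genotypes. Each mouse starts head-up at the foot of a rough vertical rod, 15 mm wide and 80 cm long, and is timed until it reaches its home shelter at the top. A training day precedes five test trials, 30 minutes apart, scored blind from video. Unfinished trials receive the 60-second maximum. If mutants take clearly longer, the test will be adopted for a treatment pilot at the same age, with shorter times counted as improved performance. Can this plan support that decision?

For this decision, the test needs to detect a real genotype difference at the age you will treat, and shorter times need to correspond to better performance on the task.

The direction of the score is worth checking first. In a descending pole test, an impaired mouse can slide or drop and record a deceptively good time. Your mice climb upwards, so slipping costs time, and a mouse that never reaches the shelter receives 60 seconds. Starting head-up also removes the turn, and climbing 80 cm calls for sustained grip and coordination.

Could mutants be slower for an irrelevant reason? Similar weights mean they are lifting similar loads, and similar open-field activity argues against general inactivity. The training day reduces unfamiliarity, while 30 minutes of rest is ample relative to an effort of a minute at most. Using male littermates and blind scoring covers sex, background and observer bias. The rotarod deficit does not guarantee slower climbing, but you will adopt the test only if you see it.

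The least established assumption is that both genotypes are equally keen to reach the shelter. Open-field activity does not prove that, and hesitation or slower learning could contribute to the time. This would matter if you meant to claim a specific defect in coordination, or to equate faster climbing with neuroprotection. You propose only to count it as improved performance in a pilot, in animals with an independently established motor deficit. A mouse that sets off sooner or pauses less has improved in that sense.

That leaves resolution. With the mouse as the unit of analysis, 16 per genotype gives about 80% power for a difference of one standard deviation, and five trials steady each animal's score. A much smaller gap would offer little room to detect partial rescue anyway. The cap could hide improvement if most mutants were far from finishing, but finishing requires an average of only about 1.3 cm per second from normally active mice, and any pile-up at 60 seconds would be plain in these results before you committed.

Yes, the plan can support that decision. Run it as described, and adopt the test for the pilot if the mutants are clearly slower.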